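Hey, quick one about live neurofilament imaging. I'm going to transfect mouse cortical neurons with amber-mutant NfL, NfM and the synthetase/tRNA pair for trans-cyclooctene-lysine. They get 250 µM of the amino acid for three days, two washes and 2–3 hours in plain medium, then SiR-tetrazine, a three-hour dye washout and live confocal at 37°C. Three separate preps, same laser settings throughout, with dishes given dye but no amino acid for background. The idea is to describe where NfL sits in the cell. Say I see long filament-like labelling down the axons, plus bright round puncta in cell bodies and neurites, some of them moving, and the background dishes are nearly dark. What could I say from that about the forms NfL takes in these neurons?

You could reasonably say that labelled NfL joins filament-like structures along axons, but you couldn't yet call the round puncta a form of NfL.

What I'd wonder about is leftover amino acid. After three days at 250 µM, free trans-cyclooctene-lysine can linger in endosomes and lysosomes, and a few hours of washing may not clear it. It reacts with SiR-tetrazine whether or not it is in a protein. That would give bright, round, sometimes moving spots in cell bodies and neurites, just like yours. Your background dishes never receive the amino acid, so their darkness only excludes dye sticking on its own. Trapped amino acid wouldn't readily explain long filaments, which is why that reading is safer.

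Give untransfected neurons both amino acid and dye on the same schedule, and add a lysosomal marker in another colour. Puncta in those cells would show that the spots can arise without labelled NfL. Before describing any as aggregates or transport particles, confirm that they contain NfL with an antibody or independent tag.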